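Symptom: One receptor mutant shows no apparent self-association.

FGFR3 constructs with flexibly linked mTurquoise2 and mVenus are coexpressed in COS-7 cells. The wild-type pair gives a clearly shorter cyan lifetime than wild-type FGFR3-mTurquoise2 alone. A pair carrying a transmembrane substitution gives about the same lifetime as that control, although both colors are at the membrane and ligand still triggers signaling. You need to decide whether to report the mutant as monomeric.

Most people first add more acceptor plasmid. That may increase quenching, but it leaves the mutant being judged against another construct's baseline. If its donor starts out longer-lived, real FRET can simply bring it down to the wild-type control value. Offsets this large can accompany substitutions far from the tag, with trafficking and signaling intact. Their incidence is uncertain, so test for one.

Check: In one session, image mutant and wild type, each as donor alone and with its matching acceptor. Use identical settings and membrane selection, and compare the two donor-only values first.

Fix: Recalculate the mutant's efficiency as 1 − τ(mutant pair)/τ(mutant donor alone), using amplitude-weighted lifetimes. If the baselines differ beyond replicate scatter, confirm the construct and scan its emission. Altered emission means that crosstalk, detection corrections and the Förster radius need review.

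If efficiency remains low: Now titrate the acceptor at low surface density, measuring expression and comparing against a non-interacting membrane control. Reduced FRET is still compatible with dimers, so seek independent evidence before reporting a monomer.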